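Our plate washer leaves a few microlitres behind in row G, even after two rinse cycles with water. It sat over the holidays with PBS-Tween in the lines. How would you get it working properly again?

Most likely dried salt and Tween have partly blocked the aspiration pin serving row G. Rinse cycles mainly flush the dispense side and are too brief to dissolve a plug.

Prime with warm deionised water, around 40 °C, and leave the pins soaking for 30 to 60 minutes. Then switch off, remove the manifold and gently pass the manufacturer's cleaning wire through the row G aspiration pin, usually the longer of the pair. On a 96-pin head, do the whole row. Flush with water from a syringe and refit.

To test, pipette 200 µL of dyed wash buffer into every well and run an aspirate-only step. If G is still wet, check whether its pin is bent or higher than its neighbours, and whether the manifold and plate sit level. If other rows are also wet, look at the waste bottle seal, tubing and vacuum filter.

For a stubborn blockage, soak overnight in a cleaner the manual approves, or sonicate the manifold if permitted. A bent pin is best left to a service engineer. Meanwhile, you can run plates by tapping them firmly on paper towel after washing, provided row G fills properly.

Since buffer sat in the lines, run the decontamination cycle and make fresh PBS-Tween too. A water flush at the end of each day should stop it recurring.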